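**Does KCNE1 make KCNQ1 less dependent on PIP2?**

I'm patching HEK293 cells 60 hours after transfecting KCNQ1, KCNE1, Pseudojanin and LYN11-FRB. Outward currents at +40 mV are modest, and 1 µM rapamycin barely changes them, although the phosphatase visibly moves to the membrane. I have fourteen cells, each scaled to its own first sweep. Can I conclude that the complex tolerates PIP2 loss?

**Best answer**

Not yet, because most of the current may have disappeared in the incubator. Rapamycin relocates Pseudojanin, but the enzyme is active all along and probably reaches the membrane from the cytosol. With the anchor present, it can almost silence KCNQ1/KCNE1. Scaling to the first sweep labels whatever is left as 100%.

Transfect sister dishes with active or catalytically dead Pseudojanin, both with channel and anchor. Include channel-only cells to check that the dead construct is harmless. Patch 10–25 fluorescent cells per group, keeping even those with nearly flat traces. Record two minutes after break-in, with no rapamycin, and convert to pA/pF. Then work out, for each voltage:

Basal inhibition = 1 − (mean active pA/pF / mean dead pA/pF).

A value near zero lets you interpret your ratios against dead controls treated for equally long. A large value is itself the finding, and means your rapamycin test examined only the remnant.

Recruitment has worked well with KCNQ channels in some labs, so let this comparison decide for your setup.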